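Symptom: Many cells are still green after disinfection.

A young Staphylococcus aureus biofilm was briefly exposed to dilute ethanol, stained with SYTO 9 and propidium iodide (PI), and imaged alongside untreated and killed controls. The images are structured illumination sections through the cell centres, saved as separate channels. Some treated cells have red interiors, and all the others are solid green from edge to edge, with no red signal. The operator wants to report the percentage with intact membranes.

Action: Count the cells as usual. Divide the number with green interiors and no PI by the total, scoring every red interior as damaged whether or not it has a green edge.

A high green count can mislead when the microscope cannot separate a cell's edge from its centre. SYTO 9 also binds at the perimeter, where PI does not displace it. A damaged cell that has apparently lost its nucleic acids then shows as a PI-negative ring, which widefield optics blur into an ordinary green dot. In such images, green gives only a ceiling on survival and red a floor on damage, provided extracellular PI staining is slight. Evidence for the rings is qualitative and differs between laboratories, so each preparation deserves a look at high resolution.

These sections already provide that look. They resolve the cell centres, and every PI-negative cell is filled, so no rings are inflating the count. No correction or further imaging is needed. Report the result as the membrane-intact percentage, adding colony counts if you later want to claim viability.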